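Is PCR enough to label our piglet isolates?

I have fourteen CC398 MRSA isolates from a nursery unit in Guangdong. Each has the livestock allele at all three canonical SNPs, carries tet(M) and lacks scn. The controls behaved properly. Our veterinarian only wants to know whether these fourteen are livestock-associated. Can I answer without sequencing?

Best answer: Yes. Trouble arises when Chinese isolates type as human, because the country has a separate animal-adapted clade that shares those alleles. Recognising that clade takes a tree containing regional animal genomes. Yours all have the livestock alleles, which positively identify the classic livestock lineage, and that lineage occurs in China too. The presence of tet(M) and absence of scn agree with the call. Report all fourteen as classic livestock-associated CC398 on the results you already have.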